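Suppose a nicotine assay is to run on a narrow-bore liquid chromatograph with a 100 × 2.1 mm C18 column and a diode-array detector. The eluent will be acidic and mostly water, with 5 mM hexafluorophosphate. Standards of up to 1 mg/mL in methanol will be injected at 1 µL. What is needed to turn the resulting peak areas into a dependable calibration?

Calibration assumes that identical injections give identical peaks. Each peak starts as a plug of sample entering the column, where hexafluorophosphate helps retain the protonated nicotine. The obvious calculation is plug fraction = injection volume / void volume, here about 1/200, which suggests that the methanol is irrelevant.

Yet at 5 mM salt, this same injection gives distorted, changing peaks on a 150 × 4.6 mm column, where the fraction is below 1/1000. A small fraction therefore guarantees nothing, and your column needs a direct test.

Since the fault varies between runs, overlay repeat injections of the top standard, comparing shapes and areas. To isolate the solvent, repeat with the same load in mobile phase.

On the larger column, 20 mM salt, mobile phase as diluent or a 0.5 µL injection each prevents the fault, though that volume may not transfer to yours.

If both sets are well shaped and stable, calibrate. If neither is, try more salt or less volume and retest. If only the second is, prepare everything in mobile phase.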